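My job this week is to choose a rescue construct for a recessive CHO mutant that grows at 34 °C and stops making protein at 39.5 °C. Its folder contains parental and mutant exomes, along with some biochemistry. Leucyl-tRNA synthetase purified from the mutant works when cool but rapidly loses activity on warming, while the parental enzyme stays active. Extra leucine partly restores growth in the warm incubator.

Most people would look first for a missense change in the synthetase, and I see no reason to differ. I would widen the search to nulls in dispensable genes if heat might be creating a need for something the cells had lost. But this enzyme is needed at every temperature, and the purified mutant protein itself fails on warming, which explains the translation defect. I will look for a conserved substitution in the cytoplasmic leucyl-tRNA synthetase gene and compare rescue by its wild-type and mutant cDNAs.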